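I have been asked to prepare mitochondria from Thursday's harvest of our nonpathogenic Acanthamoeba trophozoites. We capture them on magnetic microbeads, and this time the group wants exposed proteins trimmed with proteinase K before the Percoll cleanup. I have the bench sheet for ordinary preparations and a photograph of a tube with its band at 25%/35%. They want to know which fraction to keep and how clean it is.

My first instinct is to follow the photograph, or look higher in case the beads come off. Either could lose me the main band. Beads do not determine the interface, and digested mitochondria can settle a step lower, at 35%/50%, while remaining intact. Little protein is removed, but some of it probably tethers light membranes from other organelles that act as floats.

So I need a dense floor and an untreated comparison.

1. I will mix stock Percoll equally with double-strength buffer to give 50% in 0.28 M sucrose, then dilute with isotonic buffer for the other layers. Each tube gets 2 mL of 50%, 2 mL of 35% and 4 mL of 25%.
2. I will wash out protease inhibitors and set aside an undigested portion.
3. The rest gets 10 minutes of proteinase K at room temperature, at a dose titrated to cut surface proteins while sparing those in the intermembrane space.
4. I will chill it, add PMSF to 0.5 mM and two volumes of cold buffer with inhibitors, pellet at 12,000 g for 6 minutes, and resuspend gently.
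5. Both portions go on their own gradients, in swinging buckets, at about 42,000 g for 60 minutes at 4 °C.
6. I will draw about 2 mL from each main band by needle through the wall, avoiding the lighter material above. I expect the digest at 35%/50% and the control at 25%/35%, but will save each tube's other interface too.
7. Each fraction gets 12 mL of isotonic buffer and a 10-minute spin at 15,000 g.

Depth alone proves neither purity nor damage. I will blot both interfaces for mitochondrial and contaminant markers, inspect the membranes by electron microscopy, and report purity as mitochondrial area over the area of all cellular material. The shift rests on one strain and the float explanation is untested, so my own pair of tubes has the last word.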